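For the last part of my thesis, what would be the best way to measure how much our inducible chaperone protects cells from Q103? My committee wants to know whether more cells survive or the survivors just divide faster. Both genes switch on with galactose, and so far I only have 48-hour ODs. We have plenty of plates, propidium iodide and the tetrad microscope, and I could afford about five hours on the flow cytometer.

Use the tetrad microscope to follow single cells into microcolonies, backed by a plating time course. Together they measure survival and division separately.

Grow Q103 with chaperone, Q103 with empty vector and the matching Q25 controls to log phase in selective raffinose, using three independent transformants. Array about 50 unbudded cells per culture on galactose agar, then count cells per position at 4, 8 and 24 hours and score colonies on day three. Report the fraction that keep dividing and the doubling rate among those. Put the strains you're comparing on the same plate, and photograph microcolonies for area once they become uncountable.

Q103 can aggregate before a co-induced chaperone acts, so few founders may grow even with a real suppressor. Array a second set after overnight galactose preculture to measure division among survivors. Their growth may reflect loss of the Rnq1 prion seeds that Q103 toxicity needs, so compare soluble and pelleted Rnq1 with the vector control.

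For survival, add 2% galactose to liquid cultures and sample at 0, 6, 12, 24 and 48 hours, diluting to keep them growing. Sonicate briefly, count, and plate about 200 cells on glucose, which switches both genes off. Colonies per cell plated gives the fraction able to recover. Trust early points most, because dividing cells soon dilute out the dead.

Spend the flow time on propidium iodide at two time points, with a heat-killed control. It misses arrested cells with intact membranes, so treat it as supporting evidence. If Q103 is GFP-tagged, the same run checks that the chaperone doesn't simply lower expression.

More dividing founders in the directly arrayed set and higher recovery mean better survival, while equal fractions with faster doubling mean faster growth. You may well find both.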